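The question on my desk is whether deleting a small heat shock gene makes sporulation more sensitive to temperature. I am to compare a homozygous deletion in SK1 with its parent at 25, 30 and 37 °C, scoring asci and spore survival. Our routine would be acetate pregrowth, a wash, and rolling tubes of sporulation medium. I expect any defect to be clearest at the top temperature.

To see a defect, I need a parent that sporulates well at 37 °C. In liquid, fewer than one SK1 cell in ten is likely to do so, and both strains could look equally hopeless. On plates, the parent should reach three in four or better, leaving room for the mutant to fall short.

The culture format is the probable reason, although pregrowth and handling also differ between the procedures. I will therefore take over the plate procedure whole, including its YPD pregrowth.

1. I will pour plates containing 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Three per strain and temperature makes eighteen.
2. For each set of three, I will grow the diploid overnight in 5 mL YPD at 30 °C.
3. I will collect the cells at 2000 rpm for two minutes, resuspend them in 450 µL sterile water, and spread 150 µL per plate.
4. The plates will stay at their assigned temperatures for ten days.
5. Within the next three days, I will scrape a quarter of each lawn into 1 mL water and make two counts of at least 200 cells.
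6. I will calculate efficiency as asci / (asci + unsporulated cells). Four-spored asci get their own column, since a mutant making mostly one or two spores could otherwise look normal.
7. I will dissect about 24 tetrads per condition, because heat lowers spore viability in some strains. That figure will describe complete asci only.

It is tempting to leave the cooler samples in tubes, but then I could not separate a response to temperature from a response to the protocol. Both strains will go on plates at all three temperatures, and I will judge the deletion against its parent at each one.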